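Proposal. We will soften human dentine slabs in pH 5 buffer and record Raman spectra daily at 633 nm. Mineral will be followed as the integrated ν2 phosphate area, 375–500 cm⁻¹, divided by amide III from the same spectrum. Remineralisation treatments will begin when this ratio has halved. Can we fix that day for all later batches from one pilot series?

Review. Daily changes in laser power are little threat, since both bands come from one spectrum. My concern is that you follow a disappearing component within a material that stays behind. Any signal that the remainder puts in your window will be booked to the target. Cytometrists meet this with the drug trans-Ned 19, whose fluorescence can make cells lacking a green reporter count as positive.

In bone, the organic matrix produces a shoulder at 380–410 cm⁻¹. Dentine is also rich in collagen, so I suspect the same. Your ratio would then halve late, and every batch would lose more mineral than intended.

Before setting the schedule, look for the shoulder in a slab fully demineralised with EDTA. If it is there, keep it out of both the mineral area and the baseline anchors. Fit 375–500 cm⁻¹ with an organic Gaussian near 392 cm⁻¹ and four phosphate Gaussians started near 420, 430, 450 and 460 cm⁻¹. Choose the day on which the sum of those four, divided by amide III, has halved.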